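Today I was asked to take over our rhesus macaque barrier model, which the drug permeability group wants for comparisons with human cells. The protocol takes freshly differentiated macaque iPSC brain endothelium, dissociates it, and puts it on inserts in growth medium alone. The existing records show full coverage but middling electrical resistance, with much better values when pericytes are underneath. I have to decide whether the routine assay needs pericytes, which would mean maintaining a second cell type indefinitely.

Before I commit us to that, I need to know what the endothelium can do when it is plated well. I see no ROCK inhibitor in the protocol, presumably because nothing is being thawed. Yet fresh human iPSC brain endothelial cells can lose around half their TEER without it, and pericytes bring them back. If macaque cells behave similarly, our records would make pericytes look essential when one day of Y-27632 would do the same job. I do not know that this carries across species, so I will test it directly. Full coverage tells me little, and junction stains would not settle it either.

I will start with a 15–20 minute Accutase treatment and pool the harvest. Half will get 10 µM Y-27632 and half will not. Both go onto collagen IV/fibronectin-coated filters at matching density.

Twenty-four hours later, I will replace the upper and lower medium, leaving the inhibitor out. After that, half the inserts from each arm go over pericytes, at roughly one per five endothelial cells. This keeps the pericytes away from the drug and off the surface the endothelium must seal. Everything stays in endothelial medium.

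I want two filters per condition, at least three separate differentiations, and a week of daily readings. I will subtract the cell-free filter's resistance and multiply by area, then tabulate the absolute maxima and plot each run relative to its inhibitor-treated monoculture peak.

If treated monocultures stay as tight as either co-culture, I will conclude that the pericytes were compensating for our plating and recommend the simpler model for paracellular work. If pericytes improve even a high, stable monoculture, they may be worth the upkeep. Neither outcome will tell me whether we need them for transcytosis questions.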